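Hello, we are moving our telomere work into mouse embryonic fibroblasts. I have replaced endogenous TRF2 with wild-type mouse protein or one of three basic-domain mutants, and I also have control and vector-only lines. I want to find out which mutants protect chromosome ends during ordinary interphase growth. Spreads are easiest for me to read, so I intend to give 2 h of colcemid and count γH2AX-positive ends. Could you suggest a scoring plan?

Count telomeric γH2AX in untreated interphase nuclei for every line, alongside your spreads. Brief colcemid reports interphase damage only while mitotic deprotection takes its usual four hours or so, and one TRF2 substitution can apparently bring it forward.

Score about 45 nuclei and 15 spreads per line in three replicates, comparing each mutant with wild-type rescue within each assay. Provided vector-only nuclei show damage that rescue suppresses, normal mutant nuclei with elevated spreads indicate accelerated mitotic deprotection. The evidence for early onset comes from human fibroblasts, so classify each mouse allele yourself.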